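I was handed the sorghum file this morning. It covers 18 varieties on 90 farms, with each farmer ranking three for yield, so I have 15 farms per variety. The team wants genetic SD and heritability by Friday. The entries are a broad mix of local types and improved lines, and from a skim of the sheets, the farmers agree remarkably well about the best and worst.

That agreement matters, because I can only learn distances from upsets. A variety that hardly ever loses, or hardly ever wins, will have an enormous variance. If I simply weight and fit, both tails will count for almost nothing, and my SD will probably be too small.

So is 15 farms enough? I would want about 30 even with genetic SD below twice residual SD, and perhaps over 100 above that.

I'll start with a Thurstonian fit, using normal errors, residual variance one and one variety fixed at zero. That gives means m in residual SD units. Inverting the observed information gives their covariances, from which I get quasi-variances q by minimizing Σ[log(qi + qj) − log Var(mi − mj)]² across pairs.

Next I'll graph q against m and list anything always placed first or last, since it has no finite mean whatever the optimizer says. A gentle bowl is fine, but steep walls mean trouble. I mustn't remove those varieties, as that would cut off the tails too.

Then comes REML on mj = intercept + gj + ej, with g random and weights 1/q. Genetic SD is the square root of Var(g). Cullis heritability is 1 − v/(2 Var(g)), with v the average prediction error variance of differences between varieties. It should run lower than with weighed yields, and I'd distrust anything under about 0.25.

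The replication guides come from a narrow set of simulations, so I'll simulate our own allocation, reduce it to ranks and redo both stages, logging bias and failed fits. I need true SDs well above my estimate, or a low estimate could vouch for itself.

If the tails blow up or the simulations fall short, the team gets only the variety order on Friday, along with a request for more farms.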